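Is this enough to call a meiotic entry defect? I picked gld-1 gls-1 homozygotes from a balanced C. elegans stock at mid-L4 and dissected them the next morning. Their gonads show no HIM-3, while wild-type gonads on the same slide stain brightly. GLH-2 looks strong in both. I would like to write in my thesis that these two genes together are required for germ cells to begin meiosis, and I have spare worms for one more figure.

Stain those spare worms with a phospho-specific SUN-1 antibody, plus anti-REC-8 and DAPI. This double mutant enters meiosis despite having undetectable HIM-3, so your stain can make full entry look like total failure. Your controls establish antibody activity and penetration, but cannot show that the mutant expresses HIM-3.

Find where nucleoplasmic REC-8 weakens sharply and crescent nuclei begin. Score the gonad positive if a stretch of nuclei beyond that point has phospho-SUN-1 at the envelope. Ignore lone stained nuclei, which could be mitotic, and report the positive fraction.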